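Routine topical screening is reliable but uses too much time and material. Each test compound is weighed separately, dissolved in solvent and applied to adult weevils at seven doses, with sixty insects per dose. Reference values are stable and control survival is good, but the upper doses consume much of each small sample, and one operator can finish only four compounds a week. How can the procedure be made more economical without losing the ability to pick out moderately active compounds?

Screen in two stages. First test each compound on twenty to thirty weevils at one dose, chosen from your existing curves to kill about 80% with the weakest compound you would still want. Advance anything giving 30% mortality or clear knockdown, and retest borderline results. Check this rule against past data to see what it would have missed.

Give only the hits a curve, using five doses of thirty insects. Inactive compounds then cost at most thirty weevils instead of 420.

Weigh once, make one small stock and dilute from it as needed. At 1 µl per insect, 50 to 60 µl per dose is usually enough. Run compounds in batches sharing a solvent control and reference, and keep the full design for finalists.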